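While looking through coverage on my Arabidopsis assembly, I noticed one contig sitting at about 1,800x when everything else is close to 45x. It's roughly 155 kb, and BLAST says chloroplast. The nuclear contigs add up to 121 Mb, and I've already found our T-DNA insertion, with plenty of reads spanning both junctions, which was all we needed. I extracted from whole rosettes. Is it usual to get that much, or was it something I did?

That is entirely usual, and you did nothing wrong. Each leaf mesophyll cell holds dozens of chloroplasts or more, each with multiple copies of its genome, so total DNA from rosettes is always rich in plastid sequence. The Arabidopsis chloroplast genome is about 154 kb, so you have assembled essentially all of it.

Your depths work out to about 40 plastid copies per haploid nuclear genome, or roughly 5% of the sequenced bases, which is modest for leaves. Your 121 Mb of nuclear contigs is also a normal size, and the chloroplast reads don't undermine an insertion supported across both junctions.

You can go ahead with the T-DNA result. If you deposit the assembly, just label that contig as chloroplast.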